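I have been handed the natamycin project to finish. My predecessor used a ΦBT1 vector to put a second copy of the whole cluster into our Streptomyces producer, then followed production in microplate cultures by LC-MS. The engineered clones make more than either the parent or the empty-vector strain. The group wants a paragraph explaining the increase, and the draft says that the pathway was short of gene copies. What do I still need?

These clones gained both a copy and a new chromosomal setting for it. Moving a lone copy can match having two, or achieve nothing. Evidence is thin and labs disagree, so I must test our strain.

I'll delete the native cluster, confirm that production stops, and integrate one verified copy at the ΦBT1 site. Then I'll ferment several clones beside the existing strains. If they match the two-copy clones, relocation suffices. If they match the empty vector, dosage is supported. Anything between suggests both. Until then, my paragraph must allow either cause.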